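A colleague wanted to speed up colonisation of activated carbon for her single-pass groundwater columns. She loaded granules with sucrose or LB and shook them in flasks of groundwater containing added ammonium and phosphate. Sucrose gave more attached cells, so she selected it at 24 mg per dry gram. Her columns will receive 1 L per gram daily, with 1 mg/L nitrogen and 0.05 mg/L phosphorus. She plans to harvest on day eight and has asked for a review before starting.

Her choice is sound. A flask screen picks the wrong preload when its small, fixed stock of nitrogen and phosphorus starves the sugar treatment. LB then looks best because it contains those elements, even though flowing water would have supplied them. Her flasks contained added ammonium and phosphate, so that handicap was absent and she can take the ranking at face value.

The columns will also have enough minerals. Multiplying concentration by the 8 L that each gram receives gives 8 mg nitrogen and 0.4 mg phosphorus. Her sucrose dose holds about 10 mg carbon and calls for roughly 1.2 mg and 0.26 mg. Screen and columns therefore represent the same nutritional conditions, and there is no reason to repeat the selection.

She should load, rinse and pack as intended, keeping an unloaded column for reference. Identical sonication followed by flow cytometry will let her compare cells per dry gram. Day eight is a reasonable approximate harvest time, since the extra biomass declines after its early peak.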